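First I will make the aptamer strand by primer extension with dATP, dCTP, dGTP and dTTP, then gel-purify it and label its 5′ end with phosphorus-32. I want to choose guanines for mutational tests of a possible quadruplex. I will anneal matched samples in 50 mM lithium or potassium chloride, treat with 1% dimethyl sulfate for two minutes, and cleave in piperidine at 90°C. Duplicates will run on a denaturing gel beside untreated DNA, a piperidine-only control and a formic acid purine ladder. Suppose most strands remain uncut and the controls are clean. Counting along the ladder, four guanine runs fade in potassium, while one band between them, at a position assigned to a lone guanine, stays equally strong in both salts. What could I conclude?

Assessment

Each band counts labelled strands broken at a particular distance from the 5′ end. Dimethyl sulfate methylates guanine at N7, and piperidine cleaves at the modified base. In a quartet, N7 accepts a hydrogen bond and is protected. Potassium stabilises stacked quartets far better than lithium does, so fading in potassium is the expected signature, provided that intensity really reports access to N7.

Unequal loading or weaker methylation in potassium could make bands fade, but either would also weaken the lone guanine band. Its constant strength between the fading runs argues against both. Overdigestion could distort the pattern by favouring short labelled fragments, but with most strands uncut, few will have been hit more than once.

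The constant band could instead come from a site that breaks regardless of methylation, such as an abasic lesion or an alkali-labile base analogue. The extension uses only the four ordinary nucleotides, however, and damage from purification or labelling would appear in the untreated or piperidine-only lanes. Those are clean, so the band depends on dimethyl sulfate.

Misassignment is also possible in principle, because formic acid marks both adenine and guanine. However, the ladder gives the purine spacing, the four runs provide landmarks on either side, and both reactions leave the same fragment ends after piperidine. Adenine also cleaves much more weakly than guanine under this treatment. A strong band in the expected place is therefore very likely the assigned guanine.

The straightforward reading holds with good confidence. The four runs are protected in a potassium-dependent structure consistent with a quadruplex, and they probably supply its quartets. The lone guanine keeps its N7 exposed and most likely lies in a loop, outside the quartet core. This does not establish the folding topology or show that the loop base is dispensable for target binding, but neither is needed to choose mutants. Proceed with substitutions in the four runs, with the lone guanine serving as the comparison that is expected to leave the fold intact.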